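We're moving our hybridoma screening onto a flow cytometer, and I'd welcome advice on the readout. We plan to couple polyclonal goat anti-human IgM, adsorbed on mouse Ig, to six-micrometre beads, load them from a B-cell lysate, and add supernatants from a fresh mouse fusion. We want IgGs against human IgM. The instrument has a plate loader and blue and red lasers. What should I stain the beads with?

That depends on what else the beads could pick up, because you will be bathing them in close cousins of their intended cargo. Spare binding sites can take up a related molecule directly, and a stain covering the whole family cannot say whether it sits on the antigen or beside it.

For you, the cousin is mouse IgM. A general anti-mouse stain could light up beads from every IgM-secreting well, and no gate would separate them from real hits. You would end up expanding many useless cultures.

On ELISA plates, anti-human IgM can bind mouse IgM even when adsorbed on mouse Ig, so that a large signal may report class and nothing more. Probably the adsorbent, being largely IgG, fails to remove antibodies to shared μ epitopes. I would suspect the same on beads. To find out, give unloaded beads some irrelevant mouse IgM at a supernatant-like concentration, stain with anti-mouse Ig, and compare with blocked beads lacking the capture antibody.

For the screen, use fluorescent protein G, which does not bind IgM. Decide this before coupling, because it requires F(ab')2 on the beads, and whole goat IgG would make them all bright. Stain a second set with anti-mouse Ig, adsorbed on human IgM, to catch weaker IgGs. Then isotype the hits and keep the IgGs that stain only lysate-loaded beads.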